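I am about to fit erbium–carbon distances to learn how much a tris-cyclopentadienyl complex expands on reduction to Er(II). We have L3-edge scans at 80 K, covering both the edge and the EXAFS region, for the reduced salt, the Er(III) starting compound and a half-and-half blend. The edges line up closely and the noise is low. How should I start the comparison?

First establish that you measured Er(II). Its added 5d electron barely shifts the edge, so you could unknowingly fit oxidized material. Take second derivatives of the three normalized edges with identical grids and light smoothing. Find the starting compound's extra minimum 2–3 eV below its absorption maximum, and confirm that the blend shows it more weakly. Fit as Er(II) only those scans that lack it at comparable noise, watching late scans especially. This supports a predominantly divalent sample, although a little Er(III) could still contribute to your distances.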